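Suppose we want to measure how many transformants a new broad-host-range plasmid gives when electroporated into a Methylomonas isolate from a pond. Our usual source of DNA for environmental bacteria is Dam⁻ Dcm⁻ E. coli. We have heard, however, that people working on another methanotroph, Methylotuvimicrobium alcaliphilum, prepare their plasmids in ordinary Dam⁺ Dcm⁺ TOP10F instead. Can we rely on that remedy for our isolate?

In M. alcaliphilum, a plasmid that yields colonies from TOP10F yields none from Dcm⁻ or Dam⁻ Dcm⁻ hosts, probably for want of methylation. TOP10F is the right source there, but its advantage may not carry over to your isolate. Even the closely related M. buryatense gives no colonies when electroporated with TOP10-derived DNA. Prepare your plasmid in both TOP10F and your usual host. Electroporate 1 µg of each in parallel on three occasions, include a no-DNA control, and plate all the cells. Measure the isolate's efficiency with whichever source is consistently more productive.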